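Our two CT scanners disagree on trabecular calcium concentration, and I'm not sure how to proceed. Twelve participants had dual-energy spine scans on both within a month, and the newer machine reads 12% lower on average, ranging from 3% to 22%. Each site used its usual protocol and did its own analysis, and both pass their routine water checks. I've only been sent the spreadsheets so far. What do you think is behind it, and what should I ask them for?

My best bet is a difference in calibration and analysis, rather than a faulty scanner. Dual-energy packages make different assumptions about marrow fat and the mineral reference, and water checks say nothing about the calcium scale. Real bone change within a month is very unlikely to explain 12%.

The spread from 3% to 22% suggests something beyond a single scale factor. Start by plotting the difference in mg/ml against each person's mean, because a fixed offset looks like a large percentage in anyone with low density. A constant offset suggests baseline or marrow assumptions, while a proportional gap suggests calibration. A trend with body size points to beam hardening or the software's correction for it, and irregular differences point to ROI placement, such as including cortex or measuring different vertebrae. With twelve people, treat these as clues.

Ask both sites for the de-identified low and high energy DICOM series, or the vendor's spectral files, along with the calcium maps and ROI screenshots. You also need the acquisition mode, kV pair, filtration, dose, kernel, slice thickness, software version, material definitions and calibration method. Have them confirm whether the units are elemental calcium, hydroxyapatite or a potassium phosphate equivalent, and whether anyone had contrast, which can raise apparent mineral. If either uses Siemens LiverVNC, ask whether its iodine beam hardening correction was on. It overcorrects calcium at body size, which can give low readings in sequential 80/140 kV scans and unstable ones with a split filter. Check by reprocessing with it off, using a ratio and calibration from a body-sized phantom.

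Then have one person reanalyse all 24 scans with matched vertebrae and ROIs, using the same method where possible. If the gap closes, a shared analysis protocol is your fix. If it persists, send one phantom, ideally a European Spine Phantom, to both sites. Scan it five times with repositioning under each usual protocol, with and without an added outer layer. That shows which machine is nearer the truth and gives you a cross-calibration. If the phantom agrees but the participants do not, marrow fat handling becomes the main suspect.

In the meantime, avoid applying a blanket 12% correction. Keep each participant's follow-up on one scanner and include scanner as a term in any pooled analysis.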